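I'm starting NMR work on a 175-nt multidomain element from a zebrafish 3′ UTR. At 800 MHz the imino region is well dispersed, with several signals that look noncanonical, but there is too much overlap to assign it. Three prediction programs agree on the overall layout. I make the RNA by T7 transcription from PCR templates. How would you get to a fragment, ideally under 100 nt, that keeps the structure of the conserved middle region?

Imino shifts reflect base pairing and its local surroundings, so a natively folded fragment should reproduce a subset of the parent's peaks, whether or not you have assigned them. Let that comparison decide your boundaries. Programs can agree on a stem that does not exist.

Start by fixing your conditions. I would try 50 mM NaCl with 20 mM MES at pH 6.0 and 298 K, and collect a 1D reference of all 175 nt.

Then make a ladder with 10, 20, 30 and 40 nt removed per side, giving 155, 135, 115 and 95 nt, plus any guanosines added for T7. Go further if you have not reached the conserved region.

Ask two questions of each spectrum. Has anything appeared? One clear extra peak is grounds for suspicion. Has anything from the core gone? Treat a peak as core, tentatively, if it sits at its parent position in any shorter fragment. Losing flank peaks is fine.

Whatever fails, carry on below it. Combine forward and reverse primers from different rungs to make asymmetric fragments. Half of a cut helix can probably capture another strand, and deleting that half may bring the native peaks back. Stopping early could leave you assigning dozens of needless residues.

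Now look for neighbours on either side of a change, especially a longer one with extra peaks and a shorter one with gaps. Although both fail, make each length between them, building from the shorter with one end unchanged. A difference of one or two nucleotides can decide whether a faraway hairpin forms. Afterwards, try paring back the other end.

Finally, pick the shortest fragment that has the whole core pattern and no extras. Superimpose its imino NOESY on the parent's, check activity if you can, and then bring in models compatible with your noncanonical pairs to help assign it.

This advice rests on slender evidence obtained without magnesium. Your scan may show more forgiving ends, and a spectral match still leaves the tertiary structure unproven.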